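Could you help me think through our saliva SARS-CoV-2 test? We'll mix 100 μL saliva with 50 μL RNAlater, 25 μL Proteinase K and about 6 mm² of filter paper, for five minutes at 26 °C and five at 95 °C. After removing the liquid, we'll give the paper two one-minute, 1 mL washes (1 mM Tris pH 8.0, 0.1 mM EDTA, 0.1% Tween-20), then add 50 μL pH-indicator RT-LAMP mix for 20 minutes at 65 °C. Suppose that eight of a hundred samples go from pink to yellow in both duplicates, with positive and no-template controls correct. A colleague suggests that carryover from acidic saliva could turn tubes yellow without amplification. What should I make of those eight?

Treat those eight as positive for SARS-CoV-2 RNA by your assay. Acid carryover is a very unlikely explanation.

Your colleague's concern is real when saliva goes straight into the weakly buffered mix, but here it would have to survive two washes. A 6 mm² piece of paper holds roughly 1 to 2 µL. Even allowing 10 µL of leftover liquid at each step, two 1 mL washes dilute soluble acids about ten-thousandfold, and a minute is enough for most small molecules to leave thin paper. The Tris at pH 8.0 also neutralises acid along the way. What reaches the reaction is essentially wash buffer, whatever the saliva's original pH.

Your observations fit this. Enough acid to turn the indicator would act as soon as the mix was added, whereas your tubes started pink. Every sample also received RNAlater, which is itself acidic, so poor washing should have affected far more than eight. With concordant duplicates and correct controls, report the eight through your usual procedure for positives.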